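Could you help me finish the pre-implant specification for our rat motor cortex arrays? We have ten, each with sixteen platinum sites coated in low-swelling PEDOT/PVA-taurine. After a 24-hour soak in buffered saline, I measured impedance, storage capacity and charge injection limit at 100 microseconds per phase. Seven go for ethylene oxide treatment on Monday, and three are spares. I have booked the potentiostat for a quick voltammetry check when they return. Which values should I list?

List the injection limits you measure once the seven come back. Drying and ethylene oxide are likely to reduce them, and your voltammetry could look normal despite that, so book the pulse rig too.

When aeration is complete, rehydrate the arrays fully, keeping any destined for surgery sterile. Repeat your impedance and storage measurements, then run balanced biphasic pulses at your original 100 microseconds. Turn up the current until the final cathodic voltage, less the immediate access voltage, is −0.6 V versus Ag/AgCl. Your limit is current × phase width ÷ geometric area.

Average each array's sixteen sites and divide by its earlier mean to see what it lost. Build the specification and tolerances from the seven new means.

Meanwhile, just dry and rehydrate the spares, then retest them. Support for the drop is limited and its cause is unsettled, so these will help you distinguish drying from sterilisation.

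Once the arrays are in cortex, check polarisation again at your working pulse width before choosing currents.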